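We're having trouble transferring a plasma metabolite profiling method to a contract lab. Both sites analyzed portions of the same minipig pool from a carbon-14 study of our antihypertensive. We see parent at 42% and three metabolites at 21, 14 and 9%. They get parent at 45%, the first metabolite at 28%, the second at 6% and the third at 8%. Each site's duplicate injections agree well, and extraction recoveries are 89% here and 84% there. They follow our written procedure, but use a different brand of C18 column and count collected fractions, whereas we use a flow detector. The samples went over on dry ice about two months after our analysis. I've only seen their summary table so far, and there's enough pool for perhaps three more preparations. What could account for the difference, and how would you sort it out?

The discrepancy is almost entirely between the first two metabolites, which total 35% at your site and 34% at theirs. My best bet is that the pair is being divided differently. Another C18 can move an unresolved component from one peak into the other, and wide fractions can blur the boundary between close peaks. The other serious possibility is that the second metabolite converted to the first during storage or preparation, especially if it is a labile conjugate, an N-oxide or an N-hydroxymethyl compound, which can lose formaldehyde to give the N-desmethyl metabolite. Good recovery doesn't exclude this, because it tracks only the label. The small recovery difference is a less likely explanation, since selective loss wouldn't raise the first metabolite that much.

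Before using any pool, get their radiochromatograms, raw fraction counts, integration limits, column recovery and sample handling records. Sum your own trace into bins matching their fraction width and apply their boundaries. If that reproduces their numbers, collect narrower fractions, around 5 to 10 seconds, and agree on integration rules. If both traces show the pair well separated, conversion or a hidden coeluting component becomes more likely. Check too that they correct for quench across the gradient, and for evaporation losses if they dry the fractions.

Next, make one fresh preparation and split the extract, running it at both sites on the same day after frozen shipment. Send your column along so they can run it on both. If their result follows the column, specify yours in the method. If they differ from you even on your column, look at fraction collection and counting. If both sites now get about 28 and 6%, the pool has probably changed in storage, and your original result is the better estimate. If both get 21 and 14%, suspect their aliquot or its preparation.

Use the second preparation to test their handling, and hold the third for confirming the fix. If conversion looks likely, have them give a little freshly thawed plasma one cold protein precipitation without evaporation and run it promptly by LC-MS beside the full extract. A higher ratio of the second metabolite to parent in the quick preparation points to loss during workup, in which case your own 14% may be low too. Should the difference persist, use LC-MS on saved fractions to see what each peak contains, and report the pair as a sum meanwhile.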